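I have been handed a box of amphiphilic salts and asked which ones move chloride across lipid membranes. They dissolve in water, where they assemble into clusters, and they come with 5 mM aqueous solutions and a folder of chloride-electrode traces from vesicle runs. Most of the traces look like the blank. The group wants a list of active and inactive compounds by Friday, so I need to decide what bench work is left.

I can't label anything inactive yet, because self-associating salts can show no transport from plain water and still work from DMSO. I'll remake the stocks at 5 mM in neat DMSO and add them straight to stirred vesicles, starting at 10 mol% relative to lipid and going higher as far as matched DMSO blanks allow. The evidence is mixed, though. Some such compounds perform similarly from 95:5 water/ethanol and DMSO in pH-gradient assays, and the discrepancy is unexplained. I'll therefore compare all three solvents on a few salts, keeping dose and vesicle batch fixed, and list stock solvent and concentration beside every verdict.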